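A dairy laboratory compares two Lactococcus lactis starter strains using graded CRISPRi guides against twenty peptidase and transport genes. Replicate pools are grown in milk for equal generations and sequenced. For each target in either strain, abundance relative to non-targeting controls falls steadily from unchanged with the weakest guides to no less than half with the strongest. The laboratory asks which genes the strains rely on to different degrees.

Calculate the signed area between each gene's curves. Fit control-normalized log2 fold change against strength, scaled from 0 to 1, and average the difference between strains across that range. Obtain 95% intervals by a paired bootstrap including replicates, and adjust for multiple testing.

Area needs a companion score at zero strength when weak guides already deplete heavily, because both curves then flatten at the fitness floor and conceal differences. These starters are unaffected by their weakest guides and respond gradually throughout. A second score would add little, so the ordinary area ranking stands.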